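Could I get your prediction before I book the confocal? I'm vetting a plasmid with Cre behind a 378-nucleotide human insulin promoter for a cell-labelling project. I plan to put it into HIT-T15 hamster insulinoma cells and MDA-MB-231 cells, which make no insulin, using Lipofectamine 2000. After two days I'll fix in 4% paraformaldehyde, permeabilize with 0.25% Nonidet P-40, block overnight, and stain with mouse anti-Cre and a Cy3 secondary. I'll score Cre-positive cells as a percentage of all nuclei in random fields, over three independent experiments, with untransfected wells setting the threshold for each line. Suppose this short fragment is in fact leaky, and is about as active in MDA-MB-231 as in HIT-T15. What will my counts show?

Let's start with what makes a nucleus count as positive. Cy3 reports Cre protein, so a cell must receive plasmid, express it and accumulate enough to cross our threshold. Our percentage is therefore the fraction transfected multiplied by the fraction of those that become detectable. If the promoter were truly specific, we would see bright HIT-T15 nuclei while MDA-MB-231 looked like its untransfected wells.

Could poor delivery give us that same picture with a leaky promoter? MDA-MB-231 would have to take up almost no plasmid. If we had, say, 20% positives in HIT-T15, delivery would need to be roughly twentyfold worse to push the other line down to 1%, near background. But MDA-MB-231 is routinely transfected with Lipofectamine 2000, and insulinoma cells are not exceptionally easy to transfect. A two- or threefold difference in either direction is plausible, which would change the percentages while leaving the leak obvious.

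Could the staining hide or imitate Cre? Formaldehyde followed by Nonidet P-40 gives antibodies access to nuclei in both lines, and two days is enough for expression. Neither line makes Cre, and the separate untransfected thresholds account for differences in autofluorescence and nonspecific binding. We have no good reason to expect the stain to fail in just one line.

So we should see clear Cre-positive nuclei in both lines, at percentages of the same order. As a rough estimate, that means around ten to a few tens of percent, with MDA-MB-231 well above its untransfected background. We shouldn't read the exact ratio as relative promoter strength without a delivery marker, but the counts should reveal that the fragment is leaky. Go ahead and book the confocal.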